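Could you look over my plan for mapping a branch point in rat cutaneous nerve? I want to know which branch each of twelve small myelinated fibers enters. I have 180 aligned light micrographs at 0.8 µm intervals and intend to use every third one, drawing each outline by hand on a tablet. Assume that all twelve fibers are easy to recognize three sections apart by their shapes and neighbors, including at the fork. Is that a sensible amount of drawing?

Yes, it is. Omitting sections backfires when a region-growing program carries seeds through small axons, where it stalls so much more often per step that total corrections go up. You are drawing every profile yourself, so there is no automatic step to stall, and your fibers remain recognizable over the gaps. Fewer images simply mean fewer outlines, 720 instead of 2,160. Number the twelve fibers on the first image, keep those labels through the fork, and record the branch each enters. Go ahead with every third section.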